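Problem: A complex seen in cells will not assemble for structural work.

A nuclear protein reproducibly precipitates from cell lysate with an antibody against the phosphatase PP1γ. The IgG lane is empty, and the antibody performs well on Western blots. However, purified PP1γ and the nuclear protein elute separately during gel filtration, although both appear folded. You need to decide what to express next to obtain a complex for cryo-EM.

Possible cause: The partner may have arrived on PP1α or PP1β. Western blot selectivity does not guarantee selective capture of native protein, and IgG reports only background sticking. Check the assignment before screening more buffers.

Test: Compare the antibody's target region across the three isoforms and obtain selective detection antibodies. Most importantly, repeat the original pulldown unchanged in PP1γ-knockout lysate beside wild-type lysate. Knockdown is less conclusive because residual bait can still recover the partner. Probe input, IgG and IP lanes for the partner and all three isoforms, on separate membranes, including isoforms too scarce to see in the input. Note any increase in a relative after knockout, which can inflate cross-capture.

Action: If a relative and the partner persist above IgG, treat the isoform as unresolved. Choose your next construct by pulling down each tagged isoform at similar expression. If they disappear from the precipitate but remain in the input, recovery depends on PP1γ. Look next for a missing subunit or modification, since co-precipitation does not establish direct binding.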